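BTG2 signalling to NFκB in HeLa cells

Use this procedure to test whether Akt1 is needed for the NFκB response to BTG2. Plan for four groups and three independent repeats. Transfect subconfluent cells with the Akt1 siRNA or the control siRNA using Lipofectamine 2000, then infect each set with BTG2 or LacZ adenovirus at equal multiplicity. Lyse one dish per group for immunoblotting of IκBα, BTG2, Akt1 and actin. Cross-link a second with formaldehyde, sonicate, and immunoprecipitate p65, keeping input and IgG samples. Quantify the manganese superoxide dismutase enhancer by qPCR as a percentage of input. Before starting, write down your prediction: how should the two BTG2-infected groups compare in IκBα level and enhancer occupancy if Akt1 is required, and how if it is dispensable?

Besides delivering their cargo, Lipofectamine, duplex RNA and adenovirus can each stress cells or stimulate NFκB. All four groups share these exposures, so they would mislead only by nearly saturating the response or altering BTG2 delivery, which your LacZ groups and BTG2 blot would reveal. Formaldehyde can mask epitopes, sonication can damage them, and beads bind stray chromatin, but matched handling, input and IgG cover these effects.

The siRNA might also silence the related Akt2. That would require a close sequence match and substantial Akt2 loss, whereas Akt1 siRNAs are normally chosen from divergent regions. It is unlikely here, and a sequence alignment is a sufficient first check.

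Your comparison should work, provided Akt1 is well depleted and BTG2 expression is equal. With control siRNA, BTG2 should lower IκBα and increase p65 enhancer occupancy relative to LacZ. If Akt1 is required, the BTG2 group given Akt1 siRNA will have more IκBα and less occupancy than the BTG2 group given control siRNA, approaching its own LacZ baseline. If Akt1 is dispensable, both BTG2 groups will show similarly reduced IκBα and similarly raised occupancy.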